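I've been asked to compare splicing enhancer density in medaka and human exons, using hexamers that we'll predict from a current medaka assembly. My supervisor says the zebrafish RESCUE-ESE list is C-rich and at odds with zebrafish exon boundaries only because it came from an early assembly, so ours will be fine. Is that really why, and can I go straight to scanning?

That explanation is only a possibility. Those motifs might also be real enhancers, so a newer assembly doesn't clear our list. I'll count A and C in our shared and medaka-specific hexamers, then rank-correlate each amino acid's overrepresentation in the list with its usage trend against distance from medaka boundaries. If that is clearly negative, I'll keep the list. If it is positive or near zero, I'll scan with ours and a common set, trying the human hexamers first, and record any species difference that depends on the list as unresolved.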